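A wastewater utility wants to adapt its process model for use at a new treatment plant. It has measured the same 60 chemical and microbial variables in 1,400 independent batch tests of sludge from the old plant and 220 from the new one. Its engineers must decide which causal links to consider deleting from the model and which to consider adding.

Score deletions by bootstrapping both datasets at full size, and score additions by subsampling the old data to match the bootstrapped new data.

The rule follows from how links are detected. Each batch test is a noisy observation, so a real link's frequency across refitted networks tends to grow with sample size. Every difference score takes the frequency where a link supposedly exists and subtracts the frequency where it supposedly does not.

For deletions, the old plant supplies the first term:

D = f(old, 1,400 with replacement) − f(new, 220 with replacement).

Equalizing sizes would suppress weak shared links that inflate D, but would also shrink the signal itself, usually at greater cost.

For additions, the old plant supplies only the subtracted term:

A = f(new, 220 with replacement) − f(old, 220 without replacement).

Downsampling now tends to lower the penalty while preserving the signal, generally leaving AUROC unchanged or higher.

Neither score is a probability. Before editing the model, simulate plausible networks at these sizes to set cutoffs, and try full-size bootstrapping for A too if false additions are costly.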